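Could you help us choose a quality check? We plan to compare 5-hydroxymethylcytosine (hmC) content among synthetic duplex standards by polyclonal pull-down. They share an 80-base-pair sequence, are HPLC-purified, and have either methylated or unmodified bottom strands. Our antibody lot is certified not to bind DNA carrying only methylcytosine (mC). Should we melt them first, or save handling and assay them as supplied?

Most people would worry about the antibody mistaking mC for hmC, but your certification covers that. I'm more interested in your measuring one thing against two backgrounds, since a method can lose sight of its target when the presentation changes. Plankton counters recognise the symbiont Richelia by its orange fluorescence, and so record occupied diatoms as empty where it inexplicably glows red.

Your standards with unmodified bottom strands could likewise look empty, and you'd discard good material. At least one polyclonal binds CpGs with hmC opposite mC or hmC, yet barely binds hmC opposite C, even with plenty of antibody. It would pass your certification too, because mC assists recognition while being poorly bound alone. Your lot may differ, but melting removes the question. Denature fully, chill quickly, keep the strands dilute to limit reannealing, and compare top-strand recovery against an IgG control.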